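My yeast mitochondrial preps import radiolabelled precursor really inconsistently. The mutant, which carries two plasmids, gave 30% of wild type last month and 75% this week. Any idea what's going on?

My best bet is that the mutant culture is changing as it grows, since anything that relieves the defect will take over. In order, I'd consider these causes:

1. Plasmid copy number has shifted or a suppressor has spread. Start each prep from frozen stock, keep selection for both plasmids, and minimise generations.
2. The plasmids have recombined. If they carry overlapping pieces or different alleles of one gene, they can rebuild wild type. With overlapping pieces, one night in rich medium can be enough, so select for both markers right through the final culture, even if the cells need both pieces to live. Check by PCR and sequencing, and if it recurs, recode the shared sequence, or remove it if the fragments tolerate that.
3. The assay is saturating, which lets the mutant catch up. Compare initial rates at 2, 5 and 10 minutes at 25°C, using one batch of lysate.
4. Mitochondrial quality varies. Prepare both strains together at the same OD, include 2 mM each of ATP and NADH in imports, and thaw aliquots only once.

The quickest test is to import into last month's and this week's mitochondria side by side, with their wild types and a no-potential control if your precursor needs one. If the gap vanishes, blame the assay. If it persists, blot for your protein and check membrane potential with DiSC3(5). Also streak the culture, because large colonies among small ones suggest a genetic takeover.

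If it keeps drifting, integrate the constructs and compare three independent clones.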